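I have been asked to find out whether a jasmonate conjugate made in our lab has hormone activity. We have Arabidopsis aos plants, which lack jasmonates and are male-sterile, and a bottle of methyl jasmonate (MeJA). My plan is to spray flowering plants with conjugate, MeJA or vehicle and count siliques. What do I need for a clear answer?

A silique count comes from the compound and its delivery together, so a zero need not mean an inactive molecule. In aos, sprayed MeJA restores fertility reliably, yet sprayed homemade JA-Ile, the isoleucine conjugate and known active hormone, gives essentially no siliques. My three treatments would make the hormone itself look inactive.

I therefore need a fourth group from the start, given JA-Ile by the same route, in the same vehicle, and at the same dose and schedule as my candidate. That tells me whether the assay can detect an active conjugate. MeJA tells me only that the plants can be rescued. I will spray it daily for two weeks at 440 µM in 0.1% Tween-20, housing those plants separately because it is volatile.

Could a flower extract spare me the extra group? No, because conjugate-sprayed flowers contain the compound and its metabolites even while the plants stay essentially sterile.

I will compare siliques on the JA-Ile and MeJA plants first. Unless JA-Ile rescues reproducibly, a negative for my candidate goes into the report as inconclusive.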